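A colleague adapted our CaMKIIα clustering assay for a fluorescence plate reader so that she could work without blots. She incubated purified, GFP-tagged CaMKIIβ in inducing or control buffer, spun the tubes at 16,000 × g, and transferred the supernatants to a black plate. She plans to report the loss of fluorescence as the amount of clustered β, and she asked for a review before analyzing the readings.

Most induced β clusters remain suspended at 16,000 × g, probably being smaller or less compact than those of α. The reader will therefore count them as soluble kinase. She should repeat the experiment with stock pre-cleared for 45 min at 100,000 × g and 4 °C, then give induced and non-induced tubes 30 min at that same force and temperature. For each, she should calculate 1 − (supernatant fluorescence/pre-spin fluorescence) and look for an increase over the control. The tag's effect is uncertain, so she should check untagged β by blot too.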